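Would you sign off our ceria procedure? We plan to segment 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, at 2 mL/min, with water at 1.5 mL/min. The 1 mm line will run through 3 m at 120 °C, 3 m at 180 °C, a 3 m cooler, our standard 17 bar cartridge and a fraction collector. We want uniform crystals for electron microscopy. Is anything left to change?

One routine component holds a carrier liquid far above its normal boiling point. Precautions like that remove all the effects of vaporization, including helpful ones, and where a reaction sheds solids into a small channel, expanding vapour may help carry them out.

Here the cartridge will stop the water boiling, since its vapour pressure at 180 °C is only about 10 bar. The organic mixture alone clogs hot tubing, whereas with freely boiling water it keeps flowing. The proposed explanation is that steam drives the droplets onward while ceria forms within them. Whether liquid water under pressure does as well is unknown. If your line blocked, you might reject water segmentation without having tried the version that works.

Take out the cartridge and let the water boil. Keep your flows and lengths, and leave the mixing T unheated. The discharge may spurt, so replace the collector with a vented receiver behind the hood shield and fasten the tube in it. Measure transit with a tracer, because the nominal 40 seconds per zone won't apply, and compare timed fractions to confirm steady running. Under the microscope, expect separate, uniform single crystals about 6 nm across.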